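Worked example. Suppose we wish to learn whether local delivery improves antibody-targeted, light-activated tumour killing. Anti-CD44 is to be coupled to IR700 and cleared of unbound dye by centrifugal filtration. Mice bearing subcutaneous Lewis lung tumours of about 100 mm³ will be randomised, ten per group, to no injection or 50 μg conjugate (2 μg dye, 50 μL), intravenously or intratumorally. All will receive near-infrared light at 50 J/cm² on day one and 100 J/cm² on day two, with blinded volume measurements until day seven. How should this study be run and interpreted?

Suppose the intratumoral group wins and we wrongly credit targeting. What would our light-only control have missed? The main candidate is dye acting without antibody binding. Two micrograms is about 1 nmol, or roughly 10 μM across the tumour initially, so the possibility deserves thought.

However, we illuminate a day later. IR700 is very water-soluble, enters cells poorly and kills far more efficiently when held against a membrane. Filtration removes most free dye, and the remainder should wash out. Unbound conjugate clears more slowly and could contribute some damage, but to explain the advantage it would have to rival the conjugate retained on these CD44-rich cells. That is unlikely. Injection injury is also unlikely to suppress such a fast-growing tumour for a week.

We can run the study as planned, checking conjugate purity and binding, injecting slowly, and keeping irradiance equal and low enough to avoid heating. We should compare baseline-normalised growth through day seven, allowing for early swelling. We expect the strongest suppression after intratumoral dosing, which would show that local delivery improves this treatment at the same dose. An intratumoral isotype–IR700 arm would quantify CD44 dependence, but the route comparison stands without it.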